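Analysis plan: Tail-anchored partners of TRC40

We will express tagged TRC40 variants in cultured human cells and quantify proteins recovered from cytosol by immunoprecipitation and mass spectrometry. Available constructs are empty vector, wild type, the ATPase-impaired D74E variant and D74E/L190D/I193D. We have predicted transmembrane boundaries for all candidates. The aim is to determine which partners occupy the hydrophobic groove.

Loss with L190D/I193D will not be an inclusion requirement. Those substitutions can alter groove selectivity, so that filter could remove real clients.

Before examining intensities, we will flag central transmembrane histidines as predicting retention. Backup targeting routes will play no part in this prediction, because they say little about how a protein binds. We will also add the charge-reversed bait D74E/L190K/I193K.

For each protein enriched over empty vector, we will calculate R = (client/bait in the groove mutant) ÷ (client/bait in D74E), examining increases as well as decreases. The classes will be as follows.

- A reproducibly low R with aspartates supports ordinary groove binding.
- An R near or above one with aspartates, but low with lysines, suggests charge-sensitive groove binding.
- An R near or above one with both suggests another mode, possibly chaperoning.

Blots will confirm assignments, since mass spectrometry may show only about a twofold change for a true client. The histidine association rests on few proteins, so any mechanistic claim will require mutating that residue.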